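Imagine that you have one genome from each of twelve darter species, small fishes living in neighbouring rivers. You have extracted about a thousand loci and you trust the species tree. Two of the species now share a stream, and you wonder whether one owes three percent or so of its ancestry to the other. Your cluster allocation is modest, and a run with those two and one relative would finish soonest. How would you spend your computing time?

Spend it first on the run you hoped to avoid. With a single sequence per species, bpp can be emphatic about a small introgression in three species, lose it in five, and give another answer once you model hybridization elsewhere. Swapping the third species won't protect you, since triplets can all agree and still conflict with the larger analysis. Nor will simulating your small model, which cannot generate what it leaves out.

So fix the tree, divide the loci randomly in two, and start all twelve species on each half. Expect days per run, and time a pilot.

Next, look for the big exchanges elsewhere, including those between ancestors and between sisters. Remember that triplet summary tests are blind to sisters. Try each candidate in both directions, setting `thetamodel = linked-msci` so that population size stays constant across the event. If an event's time presses against a divergence time, move it to the adjoining branch, then try both placements together.

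While you wait, test your pair in different triplets and in groups of about five that include the lineages in those big exchanges. Now comes the part that matters most: fit the groups of five and the full twelve both with and without the big exchanges.

For each direction, call the introgression probability φ and give it a uniform prior. The Bayes factor is approximately the prior probability that φ is below 0.01 divided by the posterior probability of the same thing. Repeat at 0.001. Above 100 is support, and 0.01 or less is rejection.

Lay out every φ, interval and Bayes factor. You may claim introgression if support lasts across species sets, models and halves, including all twelve fishes. If verdicts clash, say "unresolved", because nobody has shown that the largest run is the correct one. This caution rests on little evidence, and your table is how you check it. After a clash, inspect the donor's and recipient's population-size intervals and seek phased sequences from more fish, especially the recipient. That remedy is sensible but untested.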